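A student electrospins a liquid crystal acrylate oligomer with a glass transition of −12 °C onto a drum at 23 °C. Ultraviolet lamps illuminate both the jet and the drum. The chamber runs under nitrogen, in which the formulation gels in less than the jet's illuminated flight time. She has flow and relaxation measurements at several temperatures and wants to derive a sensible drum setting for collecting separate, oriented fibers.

The usual approach keeps the drum cool to slow flow, and its flaw is that it ignores how temperature affects curing. To see when that matters, let g be the gel time, f the illuminated flight time and τ the relaxation time.

A fiber lies ungelled on the drum for roughly t = max(0, g − f). With simple exponential relaxation, the fraction of its landing alignment that survives until gelation is exp(−t/τ). Fusion likewise grows with t divided by a characteristic flow time.

For soft acrylates curing slowly in air, t is positive. Heating can then shorten t proportionally more than τ, which is the inferred reason that a drum near 50 °C can help.

Here, curing under nitrogen gives g < f. Therefore t = 0 and exp(−t/τ) = 1. The network exists before contact, leaving no liquid interval for a warm drum to shorten.

She should keep the drum at 23 °C and collect as usual. After washing in dichloromethane, she can check shape by electron microscopy and orientation by polarized microscopy.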